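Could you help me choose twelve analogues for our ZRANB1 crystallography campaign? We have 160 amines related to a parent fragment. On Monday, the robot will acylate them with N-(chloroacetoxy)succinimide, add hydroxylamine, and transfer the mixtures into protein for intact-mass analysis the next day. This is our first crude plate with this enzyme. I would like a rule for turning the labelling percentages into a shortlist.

Pause the hydroxylamine addition, because it can wipe out ZRANB1's signal and leave nothing to rank. Before Monday, run four complete assay incubations: protein with DMSO, with hydroxylamine, and with an amine-free reaction both quenched and unquenched. Look at absolute intensities, since normalised spectra conceal losses. If hydroxylamine weakens the signal and the unquenched blank shows mostly unmodified protein, delete that robot step. Track ester background in reagent-only wells, discard multiple labellers, and shortlist single adducts that beat the purified parent at equal concentration. Purify and retest these before setting up crystals.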